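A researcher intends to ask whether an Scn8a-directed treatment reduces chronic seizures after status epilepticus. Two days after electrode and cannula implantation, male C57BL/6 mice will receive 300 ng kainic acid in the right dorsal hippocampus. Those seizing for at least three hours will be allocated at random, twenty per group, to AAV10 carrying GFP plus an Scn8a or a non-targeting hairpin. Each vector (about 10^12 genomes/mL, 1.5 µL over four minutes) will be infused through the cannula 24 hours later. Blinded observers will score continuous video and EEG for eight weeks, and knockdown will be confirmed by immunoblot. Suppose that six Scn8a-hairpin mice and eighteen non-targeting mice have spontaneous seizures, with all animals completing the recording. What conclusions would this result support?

The timing matters, because a treatment that softened the initial status epilepticus would reduce later seizures simply by lessening the injury. Here, mice meet the three-hour criterion before randomisation, the vector arrives a day later, and substantial knockdown takes days to weeks. The groups should therefore have had comparable insults. The non-targeting vector also matches the infusion, viral load and GFP expression, while blinded continuous recording without losses leaves little room for biased counting.

Seizure incidence would be 30% against 90%, a fall of 60 percentage points and a relative risk of one third. Chance is a very unlikely explanation, with Fisher's exact p below 0.001.

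With knockdown confirmed, the result supports the conclusion that hippocampal Scn8a-hairpin treatment, given after status epilepticus, substantially reduces the proportion of male mice having spontaneous seizures over eight weeks in this model. Since knockdown persists during recording, the benefit could reflect either prevention of epilepsy or continuing seizure suppression. Either would make Nav1.6 a promising therapeutic target.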